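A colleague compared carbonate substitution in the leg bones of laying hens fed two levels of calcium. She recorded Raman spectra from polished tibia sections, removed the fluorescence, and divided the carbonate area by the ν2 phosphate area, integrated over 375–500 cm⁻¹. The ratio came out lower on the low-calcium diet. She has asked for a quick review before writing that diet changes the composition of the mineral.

The conclusion has to wait, because the denominator contains more than phosphate. Bone matrix adds a shoulder at roughly 380–410 cm⁻¹. If the low-calcium bones are less mineralised, it takes a larger share of their integral and depresses the ratio even when the mineral is identical. A narrower window still admits organic signal, while a baseline pinned to the shoulder removes phosphate.

She should model 375–500 cm⁻¹ as five non-negative Gaussians, anchoring any remaining baseline near 370–378 and 495–505 cm⁻¹. One represents matrix and stays within 388–397 cm⁻¹. The others begin at 420, 430, 450 and 460 cm⁻¹, with widths capped to keep them off the shoulder. Fitting the average spectrum first supplies centres and widths to constrain the individual fits. Her new denominator is the total of the four phosphate areas alone, taking each as 1.0645 × height × full width at half maximum.

Before comparing diets again, I would want to see flat residuals across the shoulder and an organic area that follows amide III.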